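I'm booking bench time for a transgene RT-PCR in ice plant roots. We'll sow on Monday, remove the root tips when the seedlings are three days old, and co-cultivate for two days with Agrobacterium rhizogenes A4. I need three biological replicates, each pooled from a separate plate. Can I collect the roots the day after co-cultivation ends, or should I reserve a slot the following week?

Take care whenever the part you injure is also the part you collect, since helping delivery at one site doesn't guarantee expression there. That becomes a problem if the collected tissue responds poorly to the delivery agent. With A. tumefaciens EHA105, for instance, cutting the root helps, but it is mainly the cotyledons that express, and root samples risk false negatives.

You are using A4, however, which gives root staining in nearly all seedlings of this age. The evidence rests on a reporter without an intron and is somewhat less secure, but it supports your choice of roots.

Book the early slot, because only about a third or fewer still stain by day seven. One day after co-cultivation, collect each plate's roots as one replicate, blot and freeze them, and run your usual RT-PCR controls.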